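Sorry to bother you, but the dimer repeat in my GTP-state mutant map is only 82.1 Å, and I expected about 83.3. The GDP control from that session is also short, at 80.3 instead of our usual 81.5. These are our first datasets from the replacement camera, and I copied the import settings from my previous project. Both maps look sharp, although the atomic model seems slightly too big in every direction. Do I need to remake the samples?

No, keep your samples. This is almost certainly a wrong pixel size carried over from the old camera. Both repeats need the same correction (83.3/82.1 and 81.5/80.3 are each about 1.015), and a model that looks too big in every direction means the whole map is scaled too small. Your mutant is still about 2.2% longer than its GDP control, just as expected.

The true pixel size is probably about 1.5% larger than the one you entered, so 1.000 Å would become 1.015 Å. Here is how I'd confirm and fix it:

- Ask the facility for the new camera's calibrated pixel size at your magnification, allowing for binning or super-resolution. The file header may only hold a nominal value.

- Meanwhile, fit a trusted tubulin crystal structure into the map in ChimeraX, vary the voxel size in steps of about 0.25%, and refit to find the best correlation. Use a single monomer so that lattice spacing doesn't bias the result. Both maps should give nearly the same value.

- For a quick corrected map, enter the calibrated pixel size in RELION postprocessing or change the voxel size in a copy of the map. The repeats should come out near 83.3 and 81.5 Å.

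- For final maps, I'd reimport with the right value, redo CTF estimation and refine using your existing picks. Update the helical rise and rescale the reference too, then rerefine any model built into the old maps.

The sharpness is no surprise, because the fitted defocus absorbs most of a small scale error. If the calibration remains ambiguous, ask for images of a gold standard at the same settings, whose 2.35 Å reflection gives an independent ruler. That is better for publication than scaling to the GDP spacing you expected.

While you're in the import settings, check the dose per frame, gain reference, defect map and MTF file, since those may also belong to the old camera.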